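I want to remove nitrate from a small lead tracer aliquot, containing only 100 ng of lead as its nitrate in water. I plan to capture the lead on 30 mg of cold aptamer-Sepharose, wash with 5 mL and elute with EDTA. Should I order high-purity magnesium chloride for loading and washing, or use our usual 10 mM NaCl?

Any cleanup on a solid raises the possibility that the impurity will stay too, held by a multitude of weak sites. DNA sorbents in dilute sodium chloride do this with cadmium and cobalt, regardless of sequence. Separating those from lead calls for 5 mM MgCl₂ at pH 6.0 to suppress the background.

That trouble requires an impurity that is attracted to the sorbent, as divalent cations are to the phosphate backbone. Your only impurity is nitrate, a small anion that the backbone repels and that will leave with the wash. There is no second metal to retain, and lead itself is held in dilute sodium chloride. Magnesium would have nothing useful to do here, so use your usual 10 mM NaCl and elute as planned.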